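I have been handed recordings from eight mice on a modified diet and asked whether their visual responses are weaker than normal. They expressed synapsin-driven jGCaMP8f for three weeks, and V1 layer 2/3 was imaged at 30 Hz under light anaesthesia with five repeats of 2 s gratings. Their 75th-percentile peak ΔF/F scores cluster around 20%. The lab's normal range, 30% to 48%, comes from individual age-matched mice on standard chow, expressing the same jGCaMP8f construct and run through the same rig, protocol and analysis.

Does the normal range need converting first? It would if it came from jGCaMP7f, because jGCaMP8f gives only about 0.4 times that indicator's grating peaks at 30 Hz, despite responding more strongly to single spikes. But our controls also expressed jGCaMP8f, with the same stimulus and frame rate, so missed peaks and fast decay are already reflected in the range. I will use it unchanged and compare the groups with each mouse as one observation. Scores near 20% are below normal, and I will report the reduction with its confidence interval.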